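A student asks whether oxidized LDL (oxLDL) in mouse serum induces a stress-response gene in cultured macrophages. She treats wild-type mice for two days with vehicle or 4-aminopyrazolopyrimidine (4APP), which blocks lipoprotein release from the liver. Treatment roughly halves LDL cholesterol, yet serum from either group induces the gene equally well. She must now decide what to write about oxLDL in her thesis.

1. The usual reading takes lower cholesterol as proof of depletion and dismisses oxLDL, but it ignores continuing oxidation. How large could the error be?

It could be about twofold. Relative oxLDL is approximately relative LDL times relative oxidation per unit. Half the LDL, oxidized twice as heavily, delivers the original exposure. Support for this offset is limited to brief dosing in C57BL/6 mice, so she should measure it herself.

2. Which measurement would establish depletion?

She needs oxLDL per mL to decline beyond assay noise and vehicle variation. She should protect fresh plasma with EDTA and antioxidants, then probe equal volumes with the oxidized phospholipid antibody E06 and anti-apolipoprotein B (apoB), using native and oxidized standards. Dividing E06 by apoB gives only oxidation per particle.

3. What should she do if there is no decline?

She should also curb oxidation, comparing 4APP with vehicle within mice lacking the oxidase Nox2. If oxLDL and gene induction then fall, added oxLDL should restore induction, while native LDL, checked for oxidation and matched for apoB, should not.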